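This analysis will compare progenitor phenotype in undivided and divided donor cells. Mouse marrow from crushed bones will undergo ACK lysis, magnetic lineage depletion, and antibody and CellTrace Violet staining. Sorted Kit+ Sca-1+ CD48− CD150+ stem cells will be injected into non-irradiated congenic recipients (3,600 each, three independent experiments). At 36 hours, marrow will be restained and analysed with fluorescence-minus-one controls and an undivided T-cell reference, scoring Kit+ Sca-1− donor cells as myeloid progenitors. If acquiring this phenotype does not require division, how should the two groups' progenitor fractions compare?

I first wonder whether handling could strip Sca-1 and mimic differentiation. Crushing, ACK lysis, depletion and staining take a few hours, but all precede the sort, so cells that had already lost Sca-1 would be excluded. A delayed artefact would need to lower the signal roughly tenfold to move a bright cell into the negative gate, and persist through 36 hours of recovery. These steps involve no protease digestion, and inflammatory stress tends to raise Sca-1. Residual sorting antibody could occupy some epitopes, but it still fluoresces if the same conjugate is used, and turnover should expose fresh ones. Loss at harvest would also show in the host's stem cells. I think a large artefact is unlikely.

Next I compare the rates. Quiescent stem cells need roughly 30–40 hours or longer to divide for the first time, whereas surface proteins can change over hours to a day. At 36 hours, I therefore expect many undivided cells that have had time to change phenotype, alongside a smaller divided group. One or two dye halvings will remain well above background.

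What could run short is events. Recovering roughly 1–5% of 3,600 cells gives about 35–180 per mouse. With 50 cells in a group, a fraction of 25% carries a sampling error of about six percentage points. That can distinguish a substantial fraction from nearly zero, although small differences between groups will be hard to resolve.

If division isn't required, I expect a substantial Kit+ Sca-1− fraction among undivided cells, broadly comparable to that among divided cells. They needn't be equal, and the divided fraction may be higher because activation can promote both cycling and differentiation. The decisive observation is an undivided progenitor fraction clearly above the post-sort impurity level. If division were required, that fraction would stay near background and progenitors would appear almost exclusively among divided cells.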